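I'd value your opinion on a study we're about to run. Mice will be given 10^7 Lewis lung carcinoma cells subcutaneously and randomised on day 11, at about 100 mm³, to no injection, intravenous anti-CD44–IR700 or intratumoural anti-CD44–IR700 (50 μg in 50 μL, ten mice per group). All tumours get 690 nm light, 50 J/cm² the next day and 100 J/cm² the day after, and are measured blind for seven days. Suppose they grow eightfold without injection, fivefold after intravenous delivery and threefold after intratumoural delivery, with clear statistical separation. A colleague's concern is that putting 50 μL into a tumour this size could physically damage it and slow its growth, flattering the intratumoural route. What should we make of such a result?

Anti-CD44–IR700 kills cells when antibody bound to their membranes is illuminated, so its effect depends on how much conjugate reaches them. Only a small fraction of an intravenous dose enters a tumour, whereas direct injection places much more there, even allowing for leakage.

Your colleague is right that 50 μL is substantial, about half the tumour's volume. However, the fluid spreads, leaks back or drains within hours, leaving a needle track and some local disruption. To explain threefold rather than fivefold growth, that injury would need to do the equivalent of removing roughly 40% of the tumour, or halting growth for nearly two days at your control doubling time. A single aqueous injection is very unlikely to do that to fast-growing Lewis lung carcinoma. A vehicle-injected group would measure the contribution directly, but I would expect it to track the uninjected mice closely.

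I would take the result at face value. At this dose and light schedule, both routes slow growth over seven days, and intratumoural delivery works better.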